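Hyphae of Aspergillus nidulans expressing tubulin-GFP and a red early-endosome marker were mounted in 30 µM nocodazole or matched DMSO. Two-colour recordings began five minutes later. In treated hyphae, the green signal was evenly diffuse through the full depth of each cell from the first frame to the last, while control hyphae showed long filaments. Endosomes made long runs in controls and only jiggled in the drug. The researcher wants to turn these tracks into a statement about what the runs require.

A hasty verdict that 30 µM is too little for a filamentous fungus would discard a sound experiment. Working through how the tracks arise shows why.

A microtubule-driven run needs a motor and a track. The drug acts on the track, so the movement seen after treatment has two possible sources:

Observed runs = runs on surviving microtubules + runs by other means.

The experiment tests dependence only if the first term is close to zero. That can fail when a yeast dose of about 50 µM is applied just before filming. Podospora anserina keeps bundles even at 175 µM and needs about 350 µM to lose them immediately. An untested fungus therefore calls for titration into the hundreds of micromolar against a tubulin reporter, using a 33 mM stock to limit solvent.

Here, tubulin was diffuse throughout the very cells being scored, for the whole recording, while controls showed that filaments were detectable. The first term is thus effectively zero, and the ordinary comparison applies.

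1. Keep 30 µM and the matched solvent control. A higher dose would add risks of crystals and toxicity with no bundles left to remove.
2. Define a directed run once, and apply that definition to both groups over whole recordings so that pauses do not count as arrest.
3. For each hypha, calculate the moving fraction as endosomes making runs divided by endosomes tracked, and measure run speeds.
4. Compare the groups across independent mounts. Loss of runs along with loss of filaments supports a requirement for microtubules.
5. Check specificity as usual by testing recovery after washout, looking for runs along filaments in controls, and testing actin separately.

Evidence on effective doses is limited and differs between labs, so neither species' dose will hold everywhere. Check the tubulin channel again whenever the strain, cell type or delay changes.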